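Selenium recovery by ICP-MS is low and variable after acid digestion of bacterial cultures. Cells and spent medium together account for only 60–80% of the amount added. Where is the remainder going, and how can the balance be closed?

The likeliest loss is volatilization, either during digestion or as methylated selenium from the living culture. Selenium also sticks to flasks and leaves in discarded washes.

To distinguish these, digest whole culture at time zero and harvest, spiking separate aliquots before and after digestion. Poor recovery of only the earlier spike indicates digestion loss, so use closed microwave vessels with nitric acid and peroxide, cool before opening, and never evaporate to dryness. If both spikes read wrongly, use standard additions and measure selenium-78 with a collision or reaction cell.

If spikes recover but the harvest total falls, assay the washes and a nitric acid extract of the flask. Trap volatiles by passing culture exhaust through nitric acid, especially if you've noticed a garlic odor. A total of 90–110% is reasonable closure.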